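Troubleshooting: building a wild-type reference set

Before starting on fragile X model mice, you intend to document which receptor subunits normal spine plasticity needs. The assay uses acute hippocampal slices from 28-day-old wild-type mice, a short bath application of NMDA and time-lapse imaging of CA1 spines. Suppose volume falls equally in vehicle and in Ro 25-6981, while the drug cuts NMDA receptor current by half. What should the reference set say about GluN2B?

Your evidence of blockade is a current, but this shrinkage needs no ion flow. In juvenile mouse slices it requires agonist binding to GluN2B and signaling through that subunit's tail, and it persists in Ro 25-6981.

Repeat the assay with the competitive GluN2B antagonist conantokin-G at 2 µM, present from 40 minutes before recording until the end. Take baseline images, give 20 µM NMDA for 3 minutes and track the spines for an hour. Expect a few percent loss, against roughly 15% in vehicle. Use that comparison as your wild-type reference.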